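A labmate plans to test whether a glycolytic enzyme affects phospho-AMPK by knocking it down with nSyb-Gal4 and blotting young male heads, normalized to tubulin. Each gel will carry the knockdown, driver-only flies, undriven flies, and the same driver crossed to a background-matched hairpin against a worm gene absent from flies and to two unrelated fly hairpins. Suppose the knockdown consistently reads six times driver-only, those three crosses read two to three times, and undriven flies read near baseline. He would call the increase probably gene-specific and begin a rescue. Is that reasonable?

Yes, that reading would be justified. The concern with this kind of experiment is that nSyb-Gal4 driving a hairpin raises phospho-AMPK in young male heads by about two- to threefold, whether or not the hairpin has a target. It misleads people whose only references are driver-only and undriven flies, since neither expresses a hairpin.

His gels already include what is needed. The worm hairpin has no fly target, shares the driver and background, and is measured beside the knockdown. It therefore shows how high the signal goes for nonspecific reasons in his own hands. Following the supposed numbers through gives these steps.

1. He should normalize every phospho-AMPK band to tubulin and compare genotypes within gels, using independent head collections as replicates.
2. He should confirm that undriven flies sit near driver-only flies. On these numbers, the insertion alone would not explain the increase.
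3. He should compare the knockdown directly with the worm hairpin. If that control reads two and the knockdown six, the knockdown is threefold higher than its proper reference.
4. He should view that result against the two unrelated hairpins. They could have real effects of their own, but even the top of the control range, at three, is only half the knockdown signal.
5. He should plot all the groups and state which reference each fold change uses, so that nobody attributes the entire sixfold rise to the enzyme.

Had the knockdown landed among the driven controls, the blot would have neither supported nor excluded a role. Here it would be well clear of them, and the conclusion would hold whatever mechanism raises the controls.

His wording is suitably measured, and an RNAi-resistant rescue is a good next test. No further control cross is needed for this claim. He should run the plan as written and, given those readings, report a probably gene-specific increase and start the rescue.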